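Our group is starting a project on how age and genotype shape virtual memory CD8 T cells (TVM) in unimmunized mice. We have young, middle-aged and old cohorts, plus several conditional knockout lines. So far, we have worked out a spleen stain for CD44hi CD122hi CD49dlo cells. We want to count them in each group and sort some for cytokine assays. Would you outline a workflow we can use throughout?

Build the workflow around dividing that gate by Ly49, because it contains a substantial population of Ly49+ CD8 regulatory T cells alongside the TVM.

The regulatory cells crest at roughly 10–12 months and then decline, whereas TVM continue to rise. Both need Eomes, but only TVM appear to require T-bet, and TGF-β supports the regulatory cells while restraining TVM. An undivided gate therefore carries a different error in each group, exaggerating midlife gains and potentially hiding knockout effects.

1. **Extend the panel.** Put clone 14B11, against Ly49C/F/I/H, in a dedicated channel. Include Ly49A and Ly49G2 if you need to catch cells it misses.
2. **Draw the parent gate.** Take live, single CD3+ CD8β+ lymphocytes through CD44hi and then CD122hi CD49dlo. Watch for CD122 shifts in mutants.
3. **Make the split.** Set the Ly49 boundary using naive CD8 cells for negative staining and NK cells for positive staining. Only the negative fraction counts as TVM.
4. **Count mouse by mouse.** Multiply the parent frequency by (1 − f), where f is that animal's Ly49+ share of the gate. Give numbers per spleen for both fractions, and allow larger groups beyond 20 months, when variation is wide.
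5. **Sort into two tubes in every group.** Helios+ regulatory cells produce little or no IFN-γ or TNF and would dilute your readout.
6. **Verify identity.** A fixed aliquot should show strong Helios enrichment among Ly49+ cells. Foxp3 is not a marker for them. Label this fraction Treg-enriched, since its Helios− members can make cytokines and remain unclassified.

This picture rests on C57BL/6 spleens and gene deletion in mature T cells, and not every laboratory finds the same thing. Run a few of your own animals from each group through the split and Helios stain first, especially for other strains or germline knockouts.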